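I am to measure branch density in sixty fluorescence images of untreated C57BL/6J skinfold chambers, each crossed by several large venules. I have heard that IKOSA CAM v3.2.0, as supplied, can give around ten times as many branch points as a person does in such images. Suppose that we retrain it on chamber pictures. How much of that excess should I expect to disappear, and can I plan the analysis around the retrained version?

Those large venules are where I should look first, because the excess probably comes from thick vessels being traced as meshes and junctions being marked repeatedly. Retraining is the first thing to try if such errors dominate, but I cannot promise any particular reduction. Unfamiliarity with chambers is only one possible source, alongside stitching and fluorescence contrast. Some of the gap could also reflect capillaries that I omit, or different definitions of a junction.

I will inspect the widest vessels and tally junctions inside lumens, duplicates, artifacts and misses. A retrained version would then have to stay close to my counts on identical regions of fresh images, including the densest. Similar lengths and tidy overlays would not establish that.

Meanwhile, I can fix a capillary rule, trace the vessels myself, skeletonize the tracings and count junctions. That is not proven more accurate, but it is workable, and at twelve minutes each, sixty images take about twelve hours. I will base the analysis on my own counts and treat retraining as a side experiment.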